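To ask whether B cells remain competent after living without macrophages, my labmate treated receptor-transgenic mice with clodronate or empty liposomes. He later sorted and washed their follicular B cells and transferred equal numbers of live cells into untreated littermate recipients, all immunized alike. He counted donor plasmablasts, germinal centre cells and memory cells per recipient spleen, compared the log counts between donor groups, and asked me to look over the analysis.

His comparison is sound. Counts become deceptive when clodronate has reduced the entire B cell compartment of the spleen being measured, because general depletion then passes for weak priming. That calls for expressing subsets relative to all B cells. Here, only the donors received liposomes, and equal live inputs went into untreated hosts, so the drug had no opportunity to shrink the recipients' compartment. He can keep his counts per spleen. Findings on clodronate's wider effects are mixed, so he should check B cell totals whenever he doses the recipients themselves.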